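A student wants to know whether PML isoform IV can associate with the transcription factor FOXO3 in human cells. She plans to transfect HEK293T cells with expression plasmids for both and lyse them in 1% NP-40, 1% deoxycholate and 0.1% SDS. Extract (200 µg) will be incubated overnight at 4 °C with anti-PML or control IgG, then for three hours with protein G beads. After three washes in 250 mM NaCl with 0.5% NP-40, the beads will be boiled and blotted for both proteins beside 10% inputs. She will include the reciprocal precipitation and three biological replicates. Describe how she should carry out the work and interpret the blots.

Let's begin with what a band means: protein recognised by the blotting antibody stayed on the beads. With no association, we'd expect each antibody to recover its own target, with the partner at the IgG background level.

Could overexpression force the result? High concentrations can favour a weak interaction, but abundance alone doesn't usually make proteins survive this detergent mixture and 250 mM salt washes together, and the IgG control reports general stickiness. She is asking whether they can associate, so overexpression limits the scope of the answer without invalidating it.

Could something else supply the band? Antibody heavy chain runs near 50 kDa, well below both targets. PML IV and FOXO3 can themselves run fairly close together, so we'll use separate blots to avoid mistaking residual bait signal for partner after stripping.

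Could we miss a real complex? Some PML remains insoluble in nuclear bodies, and ionic detergents disrupt weak contacts. This buffer should still release ample overexpressed protein, which the inputs will confirm, but a negative will be less informative than a positive.

She can proceed as planned. We'd harvest about 24–48 hours after transfection, lyse cold with protease and phosphatase inhibitors, shear the DNA and clear the extract thoroughly. From one lysate, we give 200 µg each to the specific antibody and an equal amount of matched IgG, saving 20 µg as input. After the overnight incubation, bead capture and washes, we boil and blot, checking first for both proteins in the input and good bait recovery.

If FOXO3 is reproducibly enriched over IgG with anti-PML, and PML with anti-FOXO3, we conclude that they can associate when coexpressed in human cells. That doesn't establish direct contact or association at endogenous levels. A one-way result is suggestive, since antibodies can mask binding sites, while no enrichment means only that none was detected under these conditions.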